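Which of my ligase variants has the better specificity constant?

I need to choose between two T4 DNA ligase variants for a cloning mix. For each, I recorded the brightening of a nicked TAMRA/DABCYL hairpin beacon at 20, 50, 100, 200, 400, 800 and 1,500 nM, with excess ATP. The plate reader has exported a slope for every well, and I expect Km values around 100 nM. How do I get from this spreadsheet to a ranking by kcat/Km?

Best answer: First establish which slopes measure ligation. A beacon can respond late at high concentration, making a healthy enzyme look slow. Fitting those wells should pull both Vmax and Km down, and you cannot count on the errors cancelling in your ranking.

Open the raw traces, especially from 400 nM upward, and look for lags or rates that drop as substrate rises. Trouble may begin around 300 nM, but evidence for that figure is thin, so locate your own limit. Then repeat both variants with about eight concentrations safely beneath it, say 10–225 nM in triplicate, even though this reaches only about twice Km.

Before attributing any drop to substrate inhibition, ligate an end-labelled, quencher-free substrate over the full range, stop early and run a urea gel. Inhibition is plausible only if fraction ligated × substrate concentration also drops.

Divide the valid slopes by the difference between sealed and nicked calibration slopes, fit v = Vmax[S]/(Km + [S]), and take kcat = Vmax/[E]. Name a winner only if the gap in kcat/Km exceeds its uncertainty and survives removal of the highest retained concentration.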